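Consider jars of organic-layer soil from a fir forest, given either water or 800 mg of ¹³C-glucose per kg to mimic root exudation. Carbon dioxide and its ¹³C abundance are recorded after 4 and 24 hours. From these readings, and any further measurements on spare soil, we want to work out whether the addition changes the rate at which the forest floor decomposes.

The headspace mixes two sources. Writing A for atom% ¹³C, mass balance gives:

Native CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).

This counts only respired carbon. Cells living on glucose can exhale less native carbon while attacking more organic matter for nitrogen, so we also need ammonium production, p.

The ammonium pool M changes as dM/dt = p − c, where c is consumption. Separating these two unknowns requires a second equation. Therefore, mix a trace of ¹⁵NH₄Cl into parallel jars of both treatments, and extract at 0, 4 and 24 hours to measure M and its ¹⁵N atom% excess, E.

Consumption removes both isotopes proportionally, whereas production dilutes the label, so dE/dt = −pE/M. Assuming constant rates and no return of consumed label, which restricts us to about a day, integration yields:

p = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

For constant M, this becomes (M/t) × ln(E₀/Eₜ).

Now subtract control values from both fluxes. A shared sign supports that direction of change. Reduced native CO₂ with increased p shows decoupling, which suggests faster decomposition without proving it, since microbial turnover also releases ammonium.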